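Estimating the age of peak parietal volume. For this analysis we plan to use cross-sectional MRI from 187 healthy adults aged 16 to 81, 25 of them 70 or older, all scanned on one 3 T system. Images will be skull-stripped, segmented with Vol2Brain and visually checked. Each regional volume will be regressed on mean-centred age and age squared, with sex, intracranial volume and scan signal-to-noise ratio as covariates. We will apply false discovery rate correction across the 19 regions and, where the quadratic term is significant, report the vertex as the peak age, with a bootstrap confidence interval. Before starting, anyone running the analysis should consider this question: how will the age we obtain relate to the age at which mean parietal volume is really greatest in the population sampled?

The starting point is what parietal tissue does over a lifetime. Its cortical grey matter, which is what lobar volumes from this segmentation normally describe, is greatest in childhood or around early adolescence. By 16 it is already shrinking. Loss continues through adulthood and may steepen in old age, so the sample probably contains no rising phase.

During scanning, the tissue undergoes only small fluid shifts, although an older participant may move more and blur its boundaries. Such effects are likely to be small beside decades of volume loss, and visual checks and the signal-to-noise covariate limit them further.

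The model is the larger problem. A parabola has one constant curvature and is symmetric about its vertex. If decline accelerates among the 25 oldest participants, who have high leverage, the fit can accommodate that only by also flattening or turning over at the young end. This can place a peak in the twenties or thirties even though volume falls throughout those years. If early loss dominates instead, the curve bends upward and its vertex is a minimum. Nearly linear decline gives no significant quadratic term or a distant, meaningless vertex. These errors can span decades. A significant quadratic term establishes only curvature, and bootstrapping repeats the same wrong shape, so its interval need not cover the true peak.

The vertex will therefore not reliably estimate the age of greatest volume. The true maximum in this population is most likely at or near 16, and any adult peak reported will probably be too late, with its position set largely by the age range and late-life decline. A penalised spline with the same covariates should be fitted instead, bootstrapping the location of its maximum and allowing that to fall at the boundary. Unless there is a clear initial rise, the result should be reported as decline from the youngest age sampled, with the peak at or before about 16.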